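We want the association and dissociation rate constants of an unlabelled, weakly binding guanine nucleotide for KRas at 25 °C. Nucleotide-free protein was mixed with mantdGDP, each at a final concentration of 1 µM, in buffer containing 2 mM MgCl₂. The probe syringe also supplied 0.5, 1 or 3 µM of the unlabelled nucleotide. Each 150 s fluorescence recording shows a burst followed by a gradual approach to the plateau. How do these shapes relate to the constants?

Only bound probe changes the fluorescence, so signal = offset + scale × [RM], where R is binding-competent protein and M is probe. With competitor C, mass action gives:

d[RM]/dt = kon,M[R][M] − koff,M[RM]

d[RC]/dt = kon,C[R][C] − koff,C[RC]

Protein captured first by C lights up late, after C leaves. But protein that starts in a non-binding state N also lights up late:

d[N]/dt = kb[R] − ka[N]

Conservation of protein and ligands supplies the free concentrations. Before mixing, the competent fraction is f = ka/(ka + kb).

To see why N matters, suppose both ligands are in excess. The burst's share of the final signal is f/(1 + q), where q = kon,C[C]/(kon,M[M]). With f = 0.75 and q = 1, that share is 0.375. A model assuming f = 1 can only match it with q ≈ 1.7, inflating the competitor's on-rate by that factor. Conversion slower than replacement should also lower the apparent off-rate. These biases are calculated, and N itself is inferred from fitting, so each preparation needs testing.

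Setting [C] to zero removes replacement while leaving conversion, which gives the procedure:

1. Record the same preparation with 1 µM probe alone for the full 150 s.
2. Fit one-step binding numerically. At equal starting concentrations A, the bound fraction is approximately kon,M·A·t/(1 + kon,M·A·t), which already has a long tail. Include N only if there is a slow rise beyond it.
3. Initialize R and N at equilibrium. Guess f = 0.75 and on-rates of 5 µM⁻¹ s⁻¹, and let them vary. Fix koff,M near 10⁻⁴ s⁻¹, which is too slow to measure here.
4. Fit all four recordings with shared constants. The control constrains conversion, while the concentration series constrains the competitor.
5. Verify that every curve is reproduced, then calculate Kd = koff,C/kon,C.

When conversion and replacement occur on similar timescales, confirm koff,C by chasing prebound competitor with saturating probe.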